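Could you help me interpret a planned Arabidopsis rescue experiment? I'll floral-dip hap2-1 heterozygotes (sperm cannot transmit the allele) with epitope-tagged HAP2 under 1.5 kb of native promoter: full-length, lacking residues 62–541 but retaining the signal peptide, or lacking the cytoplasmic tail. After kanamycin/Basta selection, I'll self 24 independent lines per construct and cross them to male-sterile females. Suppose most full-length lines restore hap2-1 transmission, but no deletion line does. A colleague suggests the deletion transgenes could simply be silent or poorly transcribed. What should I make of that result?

The obvious reading is that HAP2 needs both the deleted extracellular region and its cytoplasmic tail to function. The full-length lines show that the promoter, tag and transformation scheme can deliver working protein. With one unlinked insertion, rescued lines should give about a third of their outcross progeny carrying hap2-1, while non-rescuing lines give essentially none.

Your colleague's explanation would undo this if all 24 lines of a deletion construct failed to express adequately. Silent insertions are common in Arabidopsis, but they mostly reflect insertion site, copy number and T-DNA arrangement, which vary from one transformant to the next. Your full-length lines face the same lottery, and most of them rescue. Even if only half of all insertions expressed well enough, the chance of drawing 24 duds would be about 1 in 17 million for each construct.

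Poor transcription would therefore have to be built into the constructs themselves. Yet all three use the same promoter, and the deletions remove different parts of the coding region. Each would need to have independently lost something so important to transcript production that even its best-expressing line gave no rescue. For correctly assembled, in-frame constructs, that is far-fetched. The assay is also sensitive, because against a background of no transmission, even weak activity should yield some hap2-1 progeny. RT-PCR on flowers from a few lines would document expression for a paper, but I would expect it to find the transcripts.

The straightforward reading holds. Silencing is not a credible explanation for failure across so many independent lines, and you can conclude that residues 62–541 and the cytoplasmic tail are each required to make functional HAP2, whether they contribute to its folding, its delivery or fusion itself.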